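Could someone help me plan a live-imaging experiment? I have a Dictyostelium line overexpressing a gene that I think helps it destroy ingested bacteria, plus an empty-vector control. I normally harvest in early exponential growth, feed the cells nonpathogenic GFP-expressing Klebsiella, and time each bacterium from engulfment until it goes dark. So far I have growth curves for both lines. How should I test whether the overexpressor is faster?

Start by slowing your control, which you can do by harvesting denser cultures. Near 7 × 10⁵ cells/mL, wild-type amoebae destroy Klebsiella within 3–5 minutes, leaving an improved line little room to show it. At 2–5 × 10⁶/mL, expect destruction to take roughly three to six times longer, without obvious harm to uptake.

1. Calibrate with the control alone at 0.7, 2, 3.5 and 5 × 10⁶/mL. Take the lowest density at which median fluorescence survival is about 15–20 minutes and cells move and feed normally. Fix it before comparing lines.

2. Seed each line at target density / 2^(t/d), where t is growth time and d is that line's doubling time. Match harvest counts closely, because a denser control would make your overexpressor look falsely fast.

3. Wash amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol. Add about one amoeba per three settled bacteria.

4. Film for two hours at 30-second intervals, taking five planes 3 µm apart to distinguish defocusing from destruction.

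5. Aim for about 30 bacteria per line in each of eight independent experiments, always including the control.

6. Build Kaplan–Meier curves from engulfment, censoring bacteria still fluorescent when tracking ends. For each experiment, find the area under each curve (AUC) over 0–75 minutes and calculate 100 × control AUC / test AUC. Values above 100 mean faster destruction. Experiments are your replicates.

7. Confirm that controls stayed slow, that differences do not follow harvest density, and that phagocytosis and macropinocytosis rates are similar between lines.

The density effect is known from one amoeba background and one bacterial strain, and its mechanism is unexplained, so your own calibration matters. Any advantage you find may not hold in sparse cultures. If your control is already slow, you need not slow it further.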